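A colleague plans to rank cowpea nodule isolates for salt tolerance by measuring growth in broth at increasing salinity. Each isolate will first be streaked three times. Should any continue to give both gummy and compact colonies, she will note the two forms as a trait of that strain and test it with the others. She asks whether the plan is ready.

The plan needs a purity check for those isolates. In soybean nodule cultures, two recurring forms can be separate bacteria that survive streaking together. That is where the problem is established, but cowpea should not be presumed exempt, and a salt-tolerant companion could make a sensitive symbiont rank highly.

She should restreak a portion of one colony, then divide the rest between buffer with and without sodium deoxycholate. Both tubes get five minutes at the vortexer's highest setting. Support for the detergent comes from successful use rather than controlled comparison, so she can drop it if buffer works. She must try several dilute concentrations and choose one that leaves both forms alive, or killing will pass for separation.

After dilution plating and at least a week of growth, she should replate several colonies per form and compare BOX-PCR patterns. Stable, reproducibly different lines indicate a mixture, while stable, matching lines suggest variants. Cultures that keep splitting should be set aside as unresolved. She should then identify the stable lines and rank each separately.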